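When one label covers two populations, a shift in their proportions looks like a transformation. In ancient dental plaque, DNA from an unlisted sister species gets assigned to a known gum bacterium. The sister lacks certain virulence genes and is better represented in old samples, so those genes falsely appear newly acquired.

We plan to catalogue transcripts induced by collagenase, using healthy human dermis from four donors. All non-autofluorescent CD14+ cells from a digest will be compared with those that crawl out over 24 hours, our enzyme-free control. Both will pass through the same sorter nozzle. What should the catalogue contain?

The control is collected by behaviour, which can narrow its membership and create differences without anything changing. CD14 is our shared species name. It covers CD1c+ dendritic cells, which emigrate, and CD1c− macrophages, which can stay behind. Expect macrophage genes to be wrongly blamed on collagenase. As with the bacteria, establish identity first, although here even matched cells will also differ through maturation and culture.

1. Digest some dermis after migration and check that CD1c− cells stayed, because other labs' findings are mixed.
2. Sort CD14+CD1c+ cells from both preparations, including dim positives.
3. Collect the digest's CD14+CD1c− cells as a macrophage reference.
4. If supposed enzyme-induced genes match that reference, suspect contamination and recheck the CD1c boundary.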